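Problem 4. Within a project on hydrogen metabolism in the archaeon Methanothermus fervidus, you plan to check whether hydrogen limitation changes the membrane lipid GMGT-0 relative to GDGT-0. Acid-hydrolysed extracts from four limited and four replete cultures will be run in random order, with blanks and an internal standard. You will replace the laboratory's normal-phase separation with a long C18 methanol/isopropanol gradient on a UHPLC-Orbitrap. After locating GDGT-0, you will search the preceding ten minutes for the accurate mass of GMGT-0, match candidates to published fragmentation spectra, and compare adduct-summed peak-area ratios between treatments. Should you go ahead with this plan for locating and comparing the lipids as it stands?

Your accurate-mass search registers an elemental formula, and GMGT-0, with its bridge between the two chains, has two fewer hydrogens than GDGT-0. So do GDGT-1, with one ring, and a singly unsaturated GDGT-0. All give a protonated ion near m/z 1300.307, which no resolving power can separate. Your fragmentation step addresses this, however. The unbridged isomers can lose one biphytanyl chain to give ions around m/z 741–743, whereas the bridge prevents that loss. Weak fragmentation could also leave those ions absent, but you are matching whole spectra, and GDGT-0 in the same extracts shows what chain loss looks like on your instrument.

An empty search window could mean that GMGT-0 eluted elsewhere, since normal-phase retention does not transfer directly to C18. My recollection is that bridged tetraethers elute ahead of GDGT-0 in these solvents, although the gap depends on the gradient. I also recall GMGT-0 being a major lipid of M. fervidus. On that basis, you are seeking a prominent peak, and a misplaced window would show up as a failure to find it in all eight cultures. You could then widen the search in the same full-scan data at no experimental cost.

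For the comparison, the second isotope peak of GMGT-0 lies close to the mass of GDGT-0, but chromatographic separation removes that overlap. Hydrolysis removes headgroup differences while preserving the ether cores, summing adducts limits the effect of shifting adduct proportions, and blanks and random order cover carryover and drift. The two lipids may ionise with different efficiencies, but within the linear range a constant response factor cancels when you compare their ratio between treatments.

The risk of misidentifying GMGT-0 or generating a false treatment effect looks small with the checks you already have, so go ahead as planned.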